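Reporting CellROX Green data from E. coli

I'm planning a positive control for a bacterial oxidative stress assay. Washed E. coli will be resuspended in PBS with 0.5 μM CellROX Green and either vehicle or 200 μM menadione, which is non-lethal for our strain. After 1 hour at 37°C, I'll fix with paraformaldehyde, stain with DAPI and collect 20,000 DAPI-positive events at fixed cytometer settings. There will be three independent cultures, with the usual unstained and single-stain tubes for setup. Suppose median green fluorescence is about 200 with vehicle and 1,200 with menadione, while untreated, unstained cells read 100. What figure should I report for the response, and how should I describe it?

The measured medians include the cells' own fluorescence. Subtracting the unstained value leaves 100 for vehicle and 1,100 for menadione, an 11-fold increase, whereas the raw ratio is sixfold. The subtraction assumes that the background is similar in both groups.

Menadione could challenge that assumption, because oxidised flavins fluoresce green and the quinone can form adducts with cellular thiols. To explain the whole response, however, autofluorescence would have to climb from 100 to 1,100. That is implausible in an hour at a non-lethal dose in PBS, where growth and new protein synthesis are minimal. Even a doubling would only reduce the result to tenfold. An unstained menadione tube would measure this small correction.

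Paraformaldehyde can add green background, and DAPI can spill into the green channel or compete with the oxidised probe for DNA. Both groups receive the same treatment, however, and CellROX Green tolerates formaldehyde fixation. The DAPI-only tube reveals any added background. This matters mainly because the vehicle signal is small: a true blank of 80 or 120 would give about 9-fold or 13.5-fold, with the same conclusion.

Menadione might also alter dye retention or cell size. Starved cells will scarcely elongate, and a non-lethal dose is unlikely to change permeability enough to produce this shift. Redox cycling, its expected action, is the much likelier cause.

The figure to report is an approximately 11-fold increase in background-subtracted median CellROX Green fluorescence over vehicle, calculated for each culture and given with its spread. The raw medians of 200 and 1,200 and the blank of 100 should appear alongside it. It should be described as increased probe oxidation consistent with menadione-induced oxidative stress, and thus a working positive control. It does not measure an 11-fold rise in the concentration of superoxide or any other particular oxidant.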